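A microbiologist who sees one plasmid band naturally assumes one plasmid. But large DNA circles stay in the well of a pulsed-field gel until an enzyme opens them, and can then land on top of a linear plasmid of similar size. With or without the enzyme, the lane shows a single band.

A chemist analysing beer from mouldy malt faces a similar temptation. One marker of infection weighs exactly what the plant compound coumaroylserotonin weighs, although an oxygen sits elsewhere in the molecule. Both scientists have measured a single property that different things can share.

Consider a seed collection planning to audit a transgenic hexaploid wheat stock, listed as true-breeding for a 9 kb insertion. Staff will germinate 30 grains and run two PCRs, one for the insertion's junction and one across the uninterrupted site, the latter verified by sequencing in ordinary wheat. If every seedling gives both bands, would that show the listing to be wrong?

Like the plasmid band and the beer peak, the second PCR band could have more than one source. Wheat has three related subgenomes, and their versions of a site can be equally long. A sound stock might be condemned on the strength of a band from the wrong chromosome.

The difference here is that the lookalike product can be absent from the reference sample. Primers favour their perfect target in ordinary wheat, yet may copy a relative when the insertion blocks both alleles. Staff should therefore sequence the supposed wild-type band from the audited seedlings and compare it with each subgenome. Consistent sequence from another subgenome means probable homozygotes. If it matches the target, they should self those plants, and suspect an abnormal insertion if twelve or more carrier offspring include no homozygote.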